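A brainstem cannula delivers drugs to narcoleptic mice so that their effect on sudden behavioural arrests can be counted. Yet implanting it and infusing vehicle can nearly abolish the arrests, possibly through stress. A drug that suppresses them then has almost nothing left to suppress.

Similarly, changing the medium is a convenient way to dose Chlamydia-infected cells, but it partly reduces the histone marks that infection produces, possibly by resupplying the enzymes that erase them with cofactors. In both cases, handling gives the control a share of the effect sought, and the contrast shrinks.

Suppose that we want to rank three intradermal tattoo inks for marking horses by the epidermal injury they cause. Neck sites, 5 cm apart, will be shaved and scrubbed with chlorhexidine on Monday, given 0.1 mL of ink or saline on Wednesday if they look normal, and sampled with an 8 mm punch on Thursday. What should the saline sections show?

The saline sites also undergo a procedure that acts on the tissue being scored. Any injury it causes becomes the baseline and is subtracted. Here razor and scrub, like cannula and fresh medium, could narrow the gap, making an irritant ink seem as mild as saline.

Shaved, scrubbed horse skin can remain microscopically ulcerated three days later despite looking normal. Expect focal ulcers and mixed, mainly lymphocytic inflammation around vessels at saline sites. Revise the protocol:

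1. Clip gently, and postpone shaving until immediately before biopsy. This should limit inflammation, but is untested, so pilot it.
2. Prepare all injection sites identically, and also sample prepared, uninjected skin and untouched skin.
3. Score epidermis and dermis separately and blind.
4. Blame an ink only for ulceration above background, and declare none safe if controls are ulcerated.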